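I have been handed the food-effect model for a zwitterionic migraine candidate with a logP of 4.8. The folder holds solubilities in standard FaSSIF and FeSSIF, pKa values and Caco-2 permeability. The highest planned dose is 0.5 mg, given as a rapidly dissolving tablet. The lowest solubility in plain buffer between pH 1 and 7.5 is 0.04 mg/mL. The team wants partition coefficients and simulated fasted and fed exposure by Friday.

Do I need more media before fitting? Standard FaSSIF and FeSSIF lack fatty acids, and with a lipophilic zwitterion, oleic acid can cut fasted solubility by about half and push fed solubility up or down with pH. When solubility limits fasted absorption, standard coefficients can therefore inflate fasted exposure and hide part of the food effect. That would call for measuring with and without oleic acid and cholesterol, then fitting each pair separately.

Here, though, 0.5 mg in 250 mL is 0.002 mg/mL, twenty times below the lowest buffer solubility. The entire dose dissolves in 12.5 mL with no micelles at all. Fasted absorption is not solubility-limited, and halving the micellar contribution would still leave everything dissolved. Extra media would not change the answer enough to justify making them.

I will fit the neutral and ionized coefficients to the standard measurements already in the folder, check the residuals, and enter the Caco-2 permeability. Then I will simulate both prandial states with our usual physiology and send the results on Friday.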